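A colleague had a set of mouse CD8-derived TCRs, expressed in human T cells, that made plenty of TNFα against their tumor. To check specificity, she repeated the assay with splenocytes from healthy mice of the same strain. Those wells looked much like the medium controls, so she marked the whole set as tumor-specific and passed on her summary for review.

Her conclusion is premature. Self-reactive TCRs can make almost no TNFα against splenocytes yet clearly degranulate, probably because sparse antigen triggers granule release more easily than cytokine production. She should repeat the coculture on fresh and cultured splenocytes with CD107a as the main readout. The antibody goes in at the start, brefeldin A and monensin at one hour, and TNFα staining follows at five. CD107a reproducibly three control standard deviations above background indicates self-reactivity even without TNFα. Provisional clearance requires two negative markers and working controls.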